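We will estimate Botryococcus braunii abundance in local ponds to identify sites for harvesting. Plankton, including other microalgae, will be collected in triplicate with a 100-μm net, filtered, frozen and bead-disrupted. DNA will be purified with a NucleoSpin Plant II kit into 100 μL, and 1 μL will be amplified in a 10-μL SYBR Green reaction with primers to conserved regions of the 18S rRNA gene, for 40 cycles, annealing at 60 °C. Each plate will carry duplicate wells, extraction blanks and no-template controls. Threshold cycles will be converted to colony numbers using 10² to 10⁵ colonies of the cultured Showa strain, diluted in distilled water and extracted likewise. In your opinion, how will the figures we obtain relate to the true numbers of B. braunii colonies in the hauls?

Suppose the blanks are clean, the duplicates agree and the standard curve is straight, yet a pond ranked highly turns out to hold hardly any Botryococcus. What could those controls have missed? The standards contain only Showa and the blanks contain nothing, so neither tests what happens with other organisms' DNA.

That takes me to the primers. Conserved regions of the 18S rRNA gene are shared widely among eukaryotes, and SYBR Green reports any double-stranded product. A 100-µm net collects other colonial and filamentous algae, rotifers, copepods and cladocerans, all carrying many copies of this gene. To double the estimate, they need only supply as much amplifiable template as B. braunii does. Outside a bloom, they could easily supply ten or a hundred times more. Annealing at 60 °C won't exclude well-matched templates, and similar amplicons may give a single melting peak. Unless "conserved" means conserved within B. braunii and verified to differ in other taxa, I think this failure is very likely.

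Could the pond matrix make the water-based curve misleading in the other direction? Humic substances and polysaccharides can reduce recovery or inhibit amplification, but column purification and tenfold dilution into the reaction should limit that. Wild colonies may also differ from Showa in cell number and gene copies, perhaps severalfold either way. Both affect calibration, but neither would reliably offset the foreign signal.

I therefore expect the figures to overestimate the true colony numbers, often greatly and by a different factor in each pond, with positives even where B. braunii is absent. They would represent eukaryotic 18S in Showa-colony equivalents and could not reliably rank harvesting sites. I would use species-specific primers in variable 18S or ITS regions, ideally with a probe, test them against Botryococcus-free plankton, and sequence some field products. Spiking Showa into hauls and comparing with microscope counts would then check the conversion to colonies.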